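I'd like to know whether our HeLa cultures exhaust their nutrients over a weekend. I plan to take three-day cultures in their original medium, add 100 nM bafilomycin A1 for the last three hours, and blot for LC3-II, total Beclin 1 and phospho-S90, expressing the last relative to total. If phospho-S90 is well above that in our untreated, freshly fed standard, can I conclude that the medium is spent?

Most people would worry that older cultures contain more Beclin 1, but your normalization covers that. What concerns me is that part of the assay acts on the cells whose condition you want to diagnose. They may respond to the test itself. When microbiologists add unlabeled metal to follow a tracer's export, too much can overload the bacteria and slow tracer loss, possibly by inhibition or internal dilution.

In your test, the added burden is bafilomycin, and the error runs toward a false alarm. That treatment induces S90 phosphorylation in well-fed cells, probably via reactive oxygen species, since N-acetylcysteine prevents it. You could see your band with ample nutrients remaining, and start weekend feeding for nothing.

So that result alone wouldn't show depletion. Grow weekend cultures and regularly fed cultures to similar density, and harvest each with and without bafilomycin. Compare normalized phospho-S90 between the drug-free samples, and reserve the treated ones for LC3-II flux. The two regularly fed lanes will show how much signal the drug produces alone. Because S90 also responds to other stresses, confirm any drug-free rise by measuring nutrients in the medium.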